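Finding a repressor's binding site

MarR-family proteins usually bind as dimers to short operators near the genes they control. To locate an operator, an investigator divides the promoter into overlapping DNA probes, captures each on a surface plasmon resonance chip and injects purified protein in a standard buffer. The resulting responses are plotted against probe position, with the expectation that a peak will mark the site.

That peak can be hidden if the protein oxidizes. Standard buffer lacks reductant, and one cysteine per monomer is enough to bridge dimers. Since the instrument senses mass, such assemblies may give high readings along the entire promoter. For any cysteine-containing repressor, include fresh 1 mm DTT, meaning 1 millimole per liter, in both running and dilution buffers from the outset. If an earlier screen was positive everywhere, repeat it with pre-reduced protein and DTT before trying dilution, salt or competitor. The multimer explanation rests on little evidence, so look for larger species that disappear upon reduction.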